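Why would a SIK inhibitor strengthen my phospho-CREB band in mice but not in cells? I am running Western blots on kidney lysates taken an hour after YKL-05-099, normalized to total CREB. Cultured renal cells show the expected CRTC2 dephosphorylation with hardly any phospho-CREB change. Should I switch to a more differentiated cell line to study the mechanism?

Best answer: Your dish lacks parathyroid glands. In mice, this compound can boost parathyroid hormone (PTH), which triggers CREB phosphorylation through protein kinase A. Before changing lines, track serum PTH and its counterweight FGF23 over 0.5 to 24 hours, including your one-hour harvest. Reports conflict, so don't assume the surge occurs. Also blot kidneys after a chemically dissimilar inhibitor like SK-124. If it dephosphorylates CRTC2, yet PTH and your band rise only with YKL-05-099, the band is probably hormone-driven. Confirm by blocking the PTH receptor.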